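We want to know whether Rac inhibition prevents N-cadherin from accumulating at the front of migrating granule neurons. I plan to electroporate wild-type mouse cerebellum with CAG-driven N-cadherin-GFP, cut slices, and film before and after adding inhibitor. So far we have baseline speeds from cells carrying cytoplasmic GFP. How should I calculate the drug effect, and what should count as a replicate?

Change the reporter first, because your comparison requires cells that migrate before treatment. Surplus full-length N-cadherin can arrest neurons, hiding any drug effect. An adhesion-dead version retaining its tail has the layout of a dominant negative and may arrest them too, probably by tying up catenins.

Delete EC2–EC4 and put GFP in place of the cytoplasmic tail. Preserve the signal peptide, prodomain, EC1, EC5, and transmembrane segment with its adjacent charged residues. Lateral pairing with native cadherin then supplies localization.

The design has limited support from zebrafish neurons under brief induction, so test it with CAG. The brightest cells should match untransfected neighbors in departure, chaining, speed and heading, while a dominant negative should disrupt movement. Also verify colocalization and co-immunoprecipitation with differently tagged intact cadherin.

For the endpoint, calculate front-third fluorescence divided by whole-cell fluorescence, using a membrane counterstain to recognize internal pools. Compare before-to-after changes between inhibitor and vehicle, with animals as replicates. Separate resting from elongating phases, since extra resting alone would lower the front's share. This reporter cannot directly test regulation through the tail.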